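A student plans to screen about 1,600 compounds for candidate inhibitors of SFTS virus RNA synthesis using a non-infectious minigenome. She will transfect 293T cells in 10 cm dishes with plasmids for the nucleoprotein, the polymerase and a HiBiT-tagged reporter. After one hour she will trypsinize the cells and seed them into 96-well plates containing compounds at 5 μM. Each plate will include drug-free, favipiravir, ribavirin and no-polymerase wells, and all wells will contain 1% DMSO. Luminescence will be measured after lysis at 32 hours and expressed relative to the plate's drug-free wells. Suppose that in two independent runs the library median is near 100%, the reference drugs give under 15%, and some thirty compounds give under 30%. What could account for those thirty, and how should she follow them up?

The thirty are reproducible candidates, probably a mixture of inhibitors of viral RNA synthesis and compounds that lower the signal in other ways. These include killing cells, blocking host transcription or translation, depleting nucleotides, and interfering with HiBiT complementation or light production. She should retest them and use counterscreens to separate these possibilities.

The screen itself is behaving well. A median near 100% shows that most compounds do little, and the reference drugs show that strong inhibition is detectable. Could 1% DMSO be contributing? It may lower output somewhat over 32 hours, but the drug-free wells contain the same amount, so that effect is divided out. The many inactive compounds also share it, so solvent does not explain why these thirty stand apart.

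The reporter does, however, depend on living cells expressing three plasmids, and compounds arrive before much viral protein has been made. She should therefore run dose-response curves from fresh stocks, with parallel viability measurements at 32 hours. She should also test cells expressing HiBiT from an ordinary host promoter, and add compounds directly to untreated reporter lysate to expose detection inhibitors. Rescue by uridine or guanosine would point towards nucleotide metabolism.

Compounds that suppress the minigenome at concentrations well below those affecting these controls, ideally tenfold or more, should go forward to measurement of polymerase-dependent reporter RNA and then antiviral testing in a suitably contained laboratory.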